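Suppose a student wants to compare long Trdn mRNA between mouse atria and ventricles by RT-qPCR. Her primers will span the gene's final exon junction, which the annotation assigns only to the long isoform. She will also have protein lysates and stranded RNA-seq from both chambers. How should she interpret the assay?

**What will her primers count?**

They will count long mRNA plus a sense RNA that, in mouse heart, begins beside the gene's internal antisense promoter and uses the same final junction.

**How can she recognize that RNA?**

Her stranded reads will show an extra exon near the promoter, spliced onward but never entered from earlier exons.

**What should she do on finding it?**

She should blot for long triadin and try primers flanking the promoter, with the reverse in an exon the short isoform lacks. She should adopt them only if they distinguish tissue making long protein from tissue making the internal RNA without it.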